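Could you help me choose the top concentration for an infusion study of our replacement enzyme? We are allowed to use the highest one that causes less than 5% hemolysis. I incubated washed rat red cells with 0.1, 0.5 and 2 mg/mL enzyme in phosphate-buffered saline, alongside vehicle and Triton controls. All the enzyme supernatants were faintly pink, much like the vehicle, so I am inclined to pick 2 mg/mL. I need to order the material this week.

Run one more plate before ordering, because these controls cannot yet support that concentration. Pink vehicle wells suggest that your washed cells are lysing in saline alone. Protein can suppress this, so the enzyme could be preventing some lysis while causing a similar amount. Activity as large as roughly the whole vehicle background could be concealed.

Pair each enzyme concentration with equimolar bovine serum albumin (BSA) in the identical vehicle. If the enzyme is much larger or smaller than albumin, include equal-mass partners too. Keep the vehicle and Triton wells, and take a sample before incubation to see how much background develops.

Convert absorbances to percent lysis with 100 × (enzyme − paired BSA) / (Triton − paired BSA), and apply your 5% rule to those values. If a slight excess decides the matter, check its dose dependence and repeat against another inert protein, since weaker protection can resemble damage.

Should BSA and vehicle agree, your original reading stands. If BSA is lower, vehicle subtraction understated lysis, and your top concentration may have to come down.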